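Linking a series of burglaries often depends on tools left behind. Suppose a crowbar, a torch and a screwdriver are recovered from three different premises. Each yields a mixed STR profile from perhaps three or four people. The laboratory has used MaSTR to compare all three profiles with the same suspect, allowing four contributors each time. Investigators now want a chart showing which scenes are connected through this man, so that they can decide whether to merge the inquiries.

The usual approach draws a link wherever the "sub-source" LR exceeds 1, but this can create a series out of unrelated crimes. That output, MaSTR's Simple LR, does not require one contributor position throughout the profile. If the count is one too high, an uninvolved man may exceed 1 on every tool.

Build the chart from the Overall LR, despite its "sub-sub-source" label, after verifying the definitions in the installed version. For N unrelated unknowns, place the suspect in each position in turn, multiply across loci, add the products and divide by N. Non-contributors then tend to fall below or around 1, and values around 1 justify no link.

Analyse each tool at both counts and mark links that change. Replicate runs should agree within about tenfold, and trace extracts merit reamplification. Because the evidence on overcounting is sparse, examine both LRs locally using known mixtures at correct and adjacent counts. Among simulated non-contributors, at most about 1/x should reach x. Annotate each surviving link with its range of Overall LRs.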